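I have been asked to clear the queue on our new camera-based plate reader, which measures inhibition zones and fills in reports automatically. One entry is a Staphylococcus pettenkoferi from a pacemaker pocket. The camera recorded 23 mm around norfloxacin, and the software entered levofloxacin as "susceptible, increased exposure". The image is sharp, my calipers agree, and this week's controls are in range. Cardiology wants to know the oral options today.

What catches my eye is 23 mm in a species that usually gives about 36 mm. The software only asks whether the zone reaches 17 mm, the cutoff for the whole genus. S. pettenkoferi starts so high that a levofloxacin-resistant isolate can lose over 10 mm and still pass. My calipers and controls tell me that the measurement is sound, but they cannot tell me whether the cutoff suits the organism.

So I will change levofloxacin to pending and order a minimum inhibitory concentration (MIC) by broth microdilution. Under EUCAST version 15, anything above 1 mg/L is resistant, while above 0.001 up to 1 mg/L is "susceptible, increased exposure". If it comes back resistant, I will confirm with a gradient strip and overrule the software. The zone alone does not prove resistance.

I also want the reader to hold this species whenever a passing zone is below roughly 30 mm. That figure is unvalidated and the evidence is thin, so I will check it by plotting our zones against MICs, using one isolate per patient.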